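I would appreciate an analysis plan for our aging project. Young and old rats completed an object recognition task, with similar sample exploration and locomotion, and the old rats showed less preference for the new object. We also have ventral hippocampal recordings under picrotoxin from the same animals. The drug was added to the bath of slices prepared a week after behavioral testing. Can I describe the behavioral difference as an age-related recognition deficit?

Yes, provided the standard comparison supports it. Picrotoxin clouds this task when it is infused into the ventral hippocampus before a rat performs. In that setting, nominally subconvulsive amounts can cause wet dog shakes or seizures and reduce object sampling, so poor scores need not reflect memory. Your drug touched only isolated tissue after the behavior was finished, and it cannot have affected those scores.

1. Apply your predefined exploration minimum, such as five seconds in each phase, equally to both ages.
2. For every rat, divide novel minus familiar time by total object time at test.
3. Compare the ages directly with Welch's t test, and give the effect size and confidence interval.
4. Show the raw times and test the age-by-object interaction. Extra attention to the familiar object would fit forgetting.
5. Present the matched sampling and locomotion alongside the result.

A reliably lower index can be reported as an age-related recognition deficit. Labs disagree about the hippocampal contribution to this task, so test that separately before attributing the deficit to that region.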